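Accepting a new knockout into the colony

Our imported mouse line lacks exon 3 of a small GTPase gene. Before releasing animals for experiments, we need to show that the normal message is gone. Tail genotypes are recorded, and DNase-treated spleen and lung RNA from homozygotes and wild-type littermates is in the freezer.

Most people would put a primer in exon 3 and expect blank knockout lanes. Yet transcribed retrocopies, which are spliced messages reinserted into the genome, can give true knockouts a normal-sized band despite clean no-RT controls.

1. Search the genome with the spliced mRNA first, because intronless copies may retain both primer sites.
2. If copies match, digest both genotypes' products with an enzyme that cuts only the parent, because size cannot separate them.
3. Digest pure parental product alongside to confirm complete cutting.
4. Score the knockout by loss of the fragments, since uncut copy product can persist.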